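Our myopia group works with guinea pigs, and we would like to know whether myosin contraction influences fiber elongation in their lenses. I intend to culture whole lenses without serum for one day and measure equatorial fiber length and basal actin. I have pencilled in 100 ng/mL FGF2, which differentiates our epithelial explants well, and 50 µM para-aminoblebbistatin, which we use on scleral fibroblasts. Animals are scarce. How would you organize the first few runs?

Spend your first lenses on finding a much lower FGF2 dose. A whole mouse lens keeps near-normal, elongating fibers on roughly a hundredth of your planned amount. In the 5–25 ng/mL range, its basal protrusions are further suppressed and its tips pack closer, so controls are altered before any drug arrives. This guidance is mostly qualitative and has not been established in guinea pigs.

In the first run, fix some lenses immediately and culture others in vehicle with 0, 0.5, 1 or 5 ng/mL. Register the images at the fulcrum and adopt the dose that best preserves each zone. Check both the youngest hexagonal tips and the lamellipodia behind them, since neat hexagons alone can hide an overdose.

In the second run, titrate your inhibitor in that medium. Fibroblast doses may not transfer. The related (S)-nitro-blebbistatin works on mouse lenses at 40 µM yet makes fibers abnormal at 50 µM, and your analog will have its own ceiling.

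Finally, compare a tolerated dose with matched solvent, taking shortened fibers and apically displaced nuclei as signs of inhibition.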